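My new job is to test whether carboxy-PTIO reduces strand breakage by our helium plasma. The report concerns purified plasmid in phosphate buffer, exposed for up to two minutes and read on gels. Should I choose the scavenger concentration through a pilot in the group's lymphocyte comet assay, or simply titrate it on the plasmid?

I'll be judging a protectant by the damage left in its presence, which misleads if it does damage of its own. Carboxy-PTIO can do that in lymphocytes, hiding any protection. Findings in other cells differ, so anyone making a cellular claim has to check unexposed cells with scavenger alone.

But that artefact needs cells, and neither my tubes nor my conclusions involve any. On naked DNA this compound can protect almost completely. A lymphocyte pilot might only talk me out of a perfectly good concentration.

I'll titrate on plasmid, run the ordinary exposure series against matched vehicle, compare how much stays supercoiled, and report the result for naked DNA.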